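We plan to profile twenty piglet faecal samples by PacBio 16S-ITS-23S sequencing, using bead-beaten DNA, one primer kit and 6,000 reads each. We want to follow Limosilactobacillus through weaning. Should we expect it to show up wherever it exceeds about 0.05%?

Your expectation assumes that every member of a mixture survives processing equally well. When some sequences are consistently lost, collecting more data just revisits the survivors. Genome assemblies built outward from short reads can omit whole gene clusters from GC-rich bacteria despite deep coverage, possibly through library bias or collapsed repeats. Here the omission would be a genus, and you might blame weaning for its disappearance.

Long-read 16S-ITS-23S profiling can give zero reads for a genus at 10% or more while finding it in other samples, so neither depth nor positive piglets justify your limit. The cause is unknown and labs' results are mixed, so check yours. Run a mock community containing pig strains, and test negative extracts by genus-specific and total bacterial qPCR, with positives and blanks. Until then, write "not detected", without a percentage.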